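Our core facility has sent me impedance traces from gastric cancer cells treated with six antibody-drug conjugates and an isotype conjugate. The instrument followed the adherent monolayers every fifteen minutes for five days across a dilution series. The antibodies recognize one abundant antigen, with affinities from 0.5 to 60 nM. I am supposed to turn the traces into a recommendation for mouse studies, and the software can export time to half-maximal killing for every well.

A quick report would label anything that kills no sooner than the isotype as inactive, and might throw away our best conjugate. Frequent readings do not fix the problem that pinocytosis and free payload can kill a monolayer before a moderate binder occupies much antigen. I will calculate C/(C + Kd), using the isotype's endpoint IC50 for C, and mark negative results at low occupancy as uninformative. The electrodes also cannot see the trapping near vessels and faster clearance that can handicap tight binders.

My shortlist will instead require internalization, good conjugate quality, and specific binding after conjugation, tested well above Kd. Those candidates and the isotype go into xenografts at equal molar doses and drug loading. I want roughly threefold dose reductions until they separate, with regrowth followed for six to seven weeks. I will pick on sustained low-dose control and tolerability.

Few antibodies underpin this reasoning, so I will also request tumor IgG staining at 24–72 hours and circulating levels through at least week three.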